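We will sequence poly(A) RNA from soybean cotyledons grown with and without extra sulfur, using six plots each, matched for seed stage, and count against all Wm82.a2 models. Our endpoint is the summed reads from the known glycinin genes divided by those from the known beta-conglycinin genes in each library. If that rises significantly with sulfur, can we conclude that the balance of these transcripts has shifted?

Seed maturity strongly affects storage transcripts, but you are matching stages. A subtler issue is that your reference measures background material alongside its targets, and a change in background can then pose as regulation wherever it is recorded.

Dozens of Wm82.a2 genes are really ribosomal DNA segments. When groups differ in rRNA, possibly from carryover, these can pass routine filters in unison and contribute up to about a third of the hits in one direction. Anyone interpreting the whole list must identify and count them separately.

This may well occur in your libraries, but it can reach a conclusion only through list membership or library scaling. Your two gene families are chosen beforehand and make true mRNAs, and any library-wide scaling cancels in their ratio. Compare the log ratios with plots as replicates, and read a significant rise as a shift toward glycinin transcripts.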